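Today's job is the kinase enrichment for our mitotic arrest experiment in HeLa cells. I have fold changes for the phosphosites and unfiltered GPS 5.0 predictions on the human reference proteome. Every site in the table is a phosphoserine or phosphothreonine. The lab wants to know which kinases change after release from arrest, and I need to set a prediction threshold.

I'll use high stringency, the 2% false-positive rate, as usual. Tightening backfires when models share their top-scoring sites, so that trimming strips away the sites that distinguish them. Rising overlap is a concern with GPS 5.0 tyrosine kinases. My table involves only serine/threonine kinases, whose human GPS substrate sets become more distinct as the threshold tightens, so I have no reason to loosen it. I'll filter the known phosphosites at 2%, run the enrichment, and report together any kinases whose sets still largely coincide.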